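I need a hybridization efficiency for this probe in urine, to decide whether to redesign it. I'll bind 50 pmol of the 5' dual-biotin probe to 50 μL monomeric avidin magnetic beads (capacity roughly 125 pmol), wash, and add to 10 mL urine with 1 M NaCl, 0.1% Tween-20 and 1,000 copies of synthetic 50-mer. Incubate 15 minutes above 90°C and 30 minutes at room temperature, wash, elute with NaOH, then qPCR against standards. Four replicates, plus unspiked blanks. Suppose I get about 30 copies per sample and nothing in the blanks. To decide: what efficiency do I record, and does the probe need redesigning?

We can write 30 over 1,000 and get 3%, assuming we have accounted for the whole eluate. But that number multiplies together hybridization, retention of probe on the beads, and recovery through washing and elution. To call it hybridization efficiency, we need the other terms to be near one.

So does the probe stay attached? Dual biotin on tetrameric streptavidin can tolerate considerable heating, but we have monomeric avidin, which is made for gentle, reversible binding. Its dissociation constant is roughly 10 to 100 nM. In 10 mL, our 125 pmol of sites is only 12.5 nM, and our probe is 5 nM. The second biotin may help at room temperature, but 15 minutes above 90°C should unfold the protein and release most of the probe. The spare capacity is cooked along with the rest.

Could surviving sites recapture it during cooling? Only poorly at that dilution, and urine brings free biotin and its metabolites, roughly tens of nanomolar or more, to compete for them. Meanwhile, the released probe can hybridize perfectly well in solution, and we discard those hybrids with the supernatant. This loss is easily large enough to explain 97% going missing. Clean blanks argue against contamination but tell us nothing about where the target went.

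We should record about 3% overall recovery, with hybridization efficiency undetermined, and should not redesign the probe on this evidence. Let's run the same sequence on heat-tolerant streptavidin beads, or couple it covalently, ideally heating the urine first and adding the beads once it has cooled. Moving the heating step alone would still leave weak binding and biotin competition with monomeric avidin. Redesign becomes worth considering only if recovery stays low with the probe securely attached and intact target remaining in the supernatant.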